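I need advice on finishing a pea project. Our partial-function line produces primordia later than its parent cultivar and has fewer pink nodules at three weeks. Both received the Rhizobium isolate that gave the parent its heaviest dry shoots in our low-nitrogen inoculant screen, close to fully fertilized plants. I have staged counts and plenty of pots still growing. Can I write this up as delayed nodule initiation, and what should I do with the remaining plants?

Yes, write it up that way, naming the isolate and keeping the claim to that pairing. I would ask for another inoculant if yours were an indifferent or untested partner, since a poor match can make a partly working gene seem to fail sooner than it otherwise would. However, parental shoot weight under low nitrogen is just how one picks a compatible strain, and yours came out on top.

Use the spare pots to learn what follows the slow start. Run acetylene reduction now on both genotypes, expressing activity as nanomoles of ethylene per milligram of nodule per hour. Record the percentage of pink nodules alongside it, because a handful may work nearly normally while the rest stay white.

At about four weeks, section pink nodules from each genotype. Look for surplus starch and disordered symbiosomes, and check the abundance of uninfected cells, as color alone does not guarantee normal anatomy.

Finally, dry and weigh shoots at around eight weeks to find out how much growth the mutation costs.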